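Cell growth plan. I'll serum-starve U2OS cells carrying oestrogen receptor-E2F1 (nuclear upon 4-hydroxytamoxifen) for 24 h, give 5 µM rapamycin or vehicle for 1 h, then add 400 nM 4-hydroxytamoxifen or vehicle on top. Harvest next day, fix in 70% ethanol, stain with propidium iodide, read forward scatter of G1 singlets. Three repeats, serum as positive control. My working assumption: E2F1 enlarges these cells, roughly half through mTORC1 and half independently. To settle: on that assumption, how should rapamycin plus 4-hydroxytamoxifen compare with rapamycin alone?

Rapamycin should remove the mTORC1-dependent share of E2F1-driven growth and leave the rest. Because it may also shrink uninduced cells, the remaining effect must be measured against rapamycin alone.

That reasoning would fail if rapamycin kept the fusion out of the nucleus. It does bind FKBP immunophilins associated with steroid receptor chaperone complexes, but activation depends chiefly on 4-hydroxytamoxifen binding and release from Hsp90, which do not require mTORC1. Import would have to be substantially impaired for most of a day, despite ample ligand. A modest delay would matter little, and a sustained block is unlikely.

Rapamycin also spares some mTORC1 outputs, particularly part of 4E-BP1 phosphorylation, while prolonged exposure at 5 µM can affect mTORC2. These effects could shift the remaining fraction in opposite directions, but erasing it would require nearly all the supposedly independent growth to be drug-sensitive. They limit the precision of the split without changing the expected direction.

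On the stated assumption, G1 cells given rapamycin plus 4-hydroxytamoxifen should have higher forward scatter than those given rapamycin alone, with roughly half the increase that 4-hydroxytamoxifen produces without rapamycin. For illustration, if induction moves the signal from 100 to 110, and rapamycin alone gives 95, the combination should give about 100. Forward scatter is only a relative index of size, so the expectation is a partial, persistent enlargement rather than an exact halving.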